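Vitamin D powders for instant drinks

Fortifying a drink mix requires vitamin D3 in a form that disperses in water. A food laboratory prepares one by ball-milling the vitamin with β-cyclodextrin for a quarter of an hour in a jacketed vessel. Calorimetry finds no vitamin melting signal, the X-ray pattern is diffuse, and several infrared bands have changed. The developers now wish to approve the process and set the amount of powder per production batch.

Determine intact vitamin by HPLC before making either decision. Vitamin D3 is chemically sensitive, and the jacket controls only the bulk temperature, leaving brief heating and shear at the points of impact. The three physical measurements can look equally favorable whether the vitamin has been complexed or partly destroyed.

Extract several samples of new product, treating an unmilled mixture identically, and use a separation that resolves the vitamin from its isomers. Calculate loading as intact vitamin mass over sample mass, and recovery as that loading over the recipe value, corrected for moisture. Where recovery is poor, prolong the extraction and analyze washings from the vessel and balls. The quantity to add is the required vitamin mass divided by the assayed loading.

Losses in a susceptible compound can reach tens of percent, but the evidence is narrow and supplies no figure for vitamin D3. A large confirmed loss warrants a different process, because an overage carries any decomposition products into the drink. Evaluate spray-drying and freeze-drying with the same assay.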